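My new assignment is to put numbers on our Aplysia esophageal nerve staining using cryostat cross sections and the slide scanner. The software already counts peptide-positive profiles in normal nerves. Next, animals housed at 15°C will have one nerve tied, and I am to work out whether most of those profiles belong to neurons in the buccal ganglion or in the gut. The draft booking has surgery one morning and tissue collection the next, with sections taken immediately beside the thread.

Each counted profile is an axon holding enough peptide to cross my threshold. It can remain countable after being cut off from its cell body, probably until it degenerates. Sectioning and scanning cannot hurry that process, and the pileup suggested by transport rates may not occur visibly. Next-morning counts could therefore look normal everywhere, and even two days is unreliable.

I will move collection to 72 hours and measure loss. I will sample along both segments and at matching levels of the untied nerve, using one staining batch and one threshold. For each animal and side, I will divide the mean tied count by the mean control count.

A low ratio on the ganglion side, with the gut side near one, means mostly peripheral cell bodies. The reverse means mostly central ones. Neither ratio has to exceed one, and two unchanged ratios settle nothing.

Support for this timing is sparse and qualitative, so I will request a later group too, and check the inferred source with biocytin backfills plus immunostaining.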